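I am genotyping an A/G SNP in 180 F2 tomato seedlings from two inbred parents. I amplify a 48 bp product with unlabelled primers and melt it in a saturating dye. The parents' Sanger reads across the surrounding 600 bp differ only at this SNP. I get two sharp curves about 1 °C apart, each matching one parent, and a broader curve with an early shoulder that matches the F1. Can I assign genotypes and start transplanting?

Yes, call the three groups against your controls. Short melting assays can mislead when one chromosome carries a variant under a primer, even at its 5' end. That copy can amplify late, pulling a heterozygote's curve toward the homozygote of the matched allele. Your parents are identical throughout both primer sites, so the primers have no reason to favour either chromosome in their offspring. Score each sharp curve as the corresponding parental homozygote and the shouldered curve as A/G. Keep your usual replicates and blanks, and transplant the seedlings you need.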